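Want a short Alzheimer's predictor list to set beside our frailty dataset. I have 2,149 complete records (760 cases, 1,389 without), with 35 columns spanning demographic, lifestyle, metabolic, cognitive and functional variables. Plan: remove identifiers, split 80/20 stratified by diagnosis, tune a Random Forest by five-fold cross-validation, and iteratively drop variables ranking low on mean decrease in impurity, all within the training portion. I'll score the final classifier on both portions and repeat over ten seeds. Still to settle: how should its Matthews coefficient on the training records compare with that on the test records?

I'm thinking first about what a forest does with records it has already seen. Each training record appears in about 63% of the bootstrap samples, and deep trees nearly always classify their own records correctly. Those trees can carry the vote, so the training Matthews coefficient tends towards 1. Tuning towards shallower trees or larger leaves would reduce that advantage, but rarely erase it. The roughly 430 test records get no such help, since both tuning and selection exclude them.

Could pruning discard useful information and make the data look less predictive than they are? Impurity importance does favour continuous variables, so I could lose a useful binary one. However, strong predictors generally rank well regardless, and dropping weak ones from about thirty candidates usually costs little. A substantial loss would show as falling cross-validation scores during elimination. Even then, it would lower test performance while deep trees still fitted the training records closely, so it wouldn't reverse the comparison.

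I therefore expect the training coefficient to be higher, roughly 0.95 to 1 with deep trees and somewhat less with strong regularisation. The test value should be lower on average and in most or all of the ten seeds, moving by roughly a few hundredths between splits. The size of the gap depends on how informative the variables are, and a gap is normal for a working forest. I'd report the mean and spread of the test coefficient as the performance, and take the consistently retained variables as your short list.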